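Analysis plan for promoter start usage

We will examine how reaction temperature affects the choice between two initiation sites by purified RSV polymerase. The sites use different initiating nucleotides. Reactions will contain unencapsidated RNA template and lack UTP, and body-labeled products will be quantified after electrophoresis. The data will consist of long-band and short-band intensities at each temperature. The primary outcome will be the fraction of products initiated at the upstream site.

Band size alone will not define the outcome, because this assay places some downstream-initiated RNA at the upstream product's length. Read-through is the probable explanation and slippage an alternative, but our analysis assumes neither.

At every temperature, a parallel reaction will carry the downstream initiating nucleotide in γ-32P form. Nucleotide concentrations will match the body-labeled reaction, and samples will receive no phosphatase. Complete reactions will identify premature termination, and inactive enzyme will control for synthesis-independent labeling. Exposures will be chosen from the body-label ratio to reveal downstream label in the long band.

Where that label appears, an exploratory estimate will subtract the downstream contribution from the long band's body signal. That contribution will be the long-to-short γ ratio times the short band's body signal, scaled for labeled residues per product. We will state that this correction is unvalidated.

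The long band will count as upstream only where downstream label is absent despite adequate sensitivity. Elsewhere, we will present the apparent fraction as an upper bound and will not interpret differences between bounds as changes in start choice.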